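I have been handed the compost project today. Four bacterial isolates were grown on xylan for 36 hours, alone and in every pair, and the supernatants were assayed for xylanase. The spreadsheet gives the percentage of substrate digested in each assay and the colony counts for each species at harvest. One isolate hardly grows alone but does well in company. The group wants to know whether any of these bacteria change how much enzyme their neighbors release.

I need the activity each pair would have if the partners altered only each other's growth. My first thought is monoculture activity per cell times the coculture count. But accumulated enzyme can level off with density. An isolate could lose half its cells and deliver nearly the same activity, and I would report stimulation. For the isolate that flourishes in company, I could predict far too much and report suppression. So I need measured curves.

First, I will redo the assays as rates, since percentages digested do not add. I will mix monoculture supernatants to confirm that rates add after allowing for dilution. Synergy or mutual destruction of enzymes would rule this approach out.

Next comes the main job, which is growing all four isolates alone to final densities spanning their solo and paired counts, always with the same starting xylan and a 36-hour harvest. The vigorous ones need this too.

I can boost the weak isolate with partners' spent medium, starting around 1:40 to 1:10. I will ultrafilter it with a cutoff well below the size of the xylanases and verify that the filtrate is inactive. Different donors must give one curve, or density alone does not determine output.

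Then I will fit V(n) = un/(K + n) for each isolate, with final density n, plateau u and half-saturation density K. Saturation is not established for these organisms, so I will compare a proportional fit.

Summing the curves at paired counts gives P, and summing them at solo counts gives S. I will check S against the plain sum of measured monoculture rates, which remains my benchmark and may predict just as well.

For observed activity O, I will report P − S as the population effect and O − P as the apparent secretion change, propagating fitting and counting errors. They can partly cancel, so both go in. Calibration error also lands in O − P, so regulation will remain an inference.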